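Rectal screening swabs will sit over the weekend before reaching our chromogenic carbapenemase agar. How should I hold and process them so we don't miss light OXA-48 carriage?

Hold the swabs at 2 to 8 °C in transport medium, then on Monday plate them both directly and after overnight enrichment. Flocked swabs in liquid Amies work well, and 48 to 72 hours in the fridge should cost little, though check your swab's validated limit. Avoid dry swabs and room temperature storage, which allows competing flora to overgrow.

The agar is probably a bigger risk than the delay. OXA-48 producers often have low carbapenem MICs and may be cephalosporin susceptible, so use a medium designed to recover them, such as CHROMID CARBA SMART or CHROMagar mSuperCARBA.

- Check for visible faecal material, and request a repeat if the swab looks clean.
- Vortex, inoculate 50 to 100 µL onto the agar and streak out. Incubate at 35 to 37 °C for 18 to 24 hours, extending if the instructions allow.
- Put another 100 to 200 µL into 5 mL of plain tryptic soy broth, incubate overnight, and subculture 10 µL onto the same agar if the direct plate is negative. Avoid the traditional 10 µg carbapenem disc in 5 mL, which can suppress weak producers.
- Follow up even a single Enterobacterales colony with identification and a carbapenemase lateral flow test or PCR. Don't dismiss it because meropenem tests susceptible, as the EUCAST screening cut-off is a zone below 28 mm or an MIC above 0.125 mg/L.

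If someone can spare a few minutes at the weekend, plating on arrival is better still. For urgent cases or close contacts, direct PCR is quicker and depends less on viability. It also helps with OXA-244, which often grows poorly on carbapenemase agars.

Before adopting the routine, spike negative faecal suspensions with a low-MIC OXA-48 isolate at roughly 100 and 1,000 CFU per swab, and compare recovery immediately and after 72 hours. For high-risk contacts, maintain precautions and repeat the screen, since one negative swab cannot exclude light carriage.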